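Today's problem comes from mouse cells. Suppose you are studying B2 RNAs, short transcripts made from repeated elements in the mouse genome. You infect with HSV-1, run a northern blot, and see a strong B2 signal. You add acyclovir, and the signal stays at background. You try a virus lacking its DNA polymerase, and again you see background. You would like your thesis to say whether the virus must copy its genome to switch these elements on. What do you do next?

Infect with an ICP4-deficient mutant before you write that sentence. This virus also fails to replicate, but for a different reason: it stalls at the immediate-early stage, where it keeps transcribing abundantly.

Why bother, when two experiments agree? Because both leave the cell with few templates, and few templates make much less viral RNA. If B2 responds to the quantity of viral expression, you would get exactly those blots.

So run mock, wild type, both blocks and the mutant together. Measure B2, and count genomes by qPCR. Then add spike-ins to equal amounts of total RNA, check that rRNA is steady, deplete it, and sequence. Divide viral reads by spike-in reads and multiply by a million. Library size won't serve as your denominator, since these viruses shut off the host to different degrees.

If the mutant induces B2 without amplifying its genome, and a second assay agrees, replication is not strictly required. If it fails, dependence is plausible, but stays confounded unless some nonreplicating infection makes as much viral RNA as an inducing one.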